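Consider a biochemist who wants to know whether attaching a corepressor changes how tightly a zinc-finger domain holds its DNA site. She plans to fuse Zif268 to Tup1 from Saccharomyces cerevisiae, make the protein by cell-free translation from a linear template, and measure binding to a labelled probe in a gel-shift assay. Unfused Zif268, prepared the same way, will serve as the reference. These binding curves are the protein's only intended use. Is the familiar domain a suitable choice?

The usual approach is to reuse a well-characterised domain such as Zif268, and its flaw appears in living S. cerevisiae. There, Zif268–Tup1 can cripple growth, probably by repressing needed genes at unintended sites, so repressors for that yeast are better built on TetR. This protein, however, will be translated in a tube and used only on a gel. No cell has to grow while making it, and changing the domain would change the very interaction being measured. She should keep Zif268 and run the binding assays as planned.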